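When estimating gene flow between closely related populations with a two-way migration model in G-PhoCS, it is natural to read the amount and direction from one run's posterior. But once Nm, the effective number of migrants per generation, exceeds about 1, replicate runs on the same data disagree on both amount and direction. This happens in population pairs of Heliconius elevatus and H. pardalinus analysed with 1-kb loci and one outgroup, and in simulated data with a true Nm of 2 or 10.

The instability occurs with 200,000 iterations after 50,000 of burn-in and a gamma migration prior (α = 0.005, β = 0.00001), including in simulated populations with effective sizes of one or five million that split four million generations ago. Under these settings, high migration is enough to trigger it, without selection, genotyping errors or other peculiarities of real data. A possible explanation is that nearly panmictic populations retain too little information about migration, but this isn't established, and the run length or prior could instead be keeping the chains from converging.

Don't assume that other taxa, more loci, longer chains, other priors or other programs escape the problem, though direction may be recoverable in some of those cases. The instability does not appear at simulated Nm of 0.01, 0.1 or 1. The threshold is approximate, but below it, estimates that agree across runs can be reported as usual, with directions and credible intervals.

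Three runs with different seeds work to expose the problem. Convert each separately using Nm(A to B) = M(A to B) × θ(B) / 4, where M is the mutation-scaled migration rate and θ(B) is the recipient's mutation-scaled population size, and compare both directions across runs. Before claiming a direction above Nm of about 1, also confirm on simulations matched to your data and settings that one-way migration is recovered and symmetric migration produces no false asymmetry.

You can still conclude that gene flow is high. Near-zero FST, f4 tests, ancestry tracts and site-frequency-spectrum models all work as corroboration. If you need one number per pair, the highest Nm across runs is a usable summary, provided you label it as a maximum.

When Nm exceeds about 1, do not take a single run's asymmetry as a finding. Unless replicates agree and simulations support more, report high gene flow (Nm > 1) and leave its precise amount and direction unresolved.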